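How much can one label tell you about what is in your sample?

Zebrafish researchers locate the heart's pacemaker with a fluorescent reporter that also lights up cells of the heart's outer covering. In one double mutant, those cells gather on and within the wall, so a heart lacking its normal pacemaker seems to have an enlarged one.

Stem cell laboratories collect heart-lining cells using two surface proteins. Blood-vessel cells in the same dish display both and land in the same tube, so the resulting profile overstates vessel genes. In each case, the label has more owners than its user intended.

Consider a typical request to our facility.

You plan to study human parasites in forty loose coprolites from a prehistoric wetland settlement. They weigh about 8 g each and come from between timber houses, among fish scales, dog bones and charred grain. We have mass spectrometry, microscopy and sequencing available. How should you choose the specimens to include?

The customary label would be a human sterol and bile acid profile. Its unintended owners may be dogs, whose worms would swell the human tally as vessel genes swell the cell profile. The evidence here is thinner than for the cells: human-looking lipids can accompany abundant dog DNA, but the frequency is unknown, and shared food or faeces eating are only possible explanations.

We therefore treat even clean lipid attributions as provisional and advise host DNA testing for every candidate, whatever its appearance. Submit 0.25 g of interior material, plus surrounding sediment, for 2–4 million shotgun reads. We will authenticate dog and human reads and compare them with controls, as no cutoff is validated. Include specimens where both methods indicate a person. Since eaten dog meat could also supply DNA, exclude dog-dominated ones as "possibly canine".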